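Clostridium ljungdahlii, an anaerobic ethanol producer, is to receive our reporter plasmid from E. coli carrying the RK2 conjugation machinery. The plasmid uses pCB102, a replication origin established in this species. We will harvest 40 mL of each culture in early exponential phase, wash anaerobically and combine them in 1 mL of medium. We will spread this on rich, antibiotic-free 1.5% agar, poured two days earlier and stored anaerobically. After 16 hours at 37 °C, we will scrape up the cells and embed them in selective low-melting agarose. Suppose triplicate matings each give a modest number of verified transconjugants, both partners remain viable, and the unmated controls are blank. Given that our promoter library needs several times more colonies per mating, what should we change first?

Verified transconjugants in all three matings, with blank controls, show that transfer, replication and selection all work. Since pCB102 is established in this species, swapping the origin is an unpromising first move. Oxygen injury or overheated agarose could cost you colonies, but anaerobic washing, surviving recipients and a low-melting gel argue against either being the main loss.

Restriction of incoming DNA is harder to exclude. However, conjugation delivers a single strand, which most restriction enzymes cut poorly, so the plasmid has some initial protection. Nothing you describe points specifically to that barrier, and it would take new donor strains to address it.

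Could the partners simply be too sparse to meet? At roughly a hundred million cells per millilitre, your cultures supply about eight billion cells. If each covers one or two square micrometres, that is enough to carpet a standard 9 cm plate, so adding more should gain little, provided they actually lie on the surface.

That depends on the water. One millilitre spread over about 60 square centimetres makes a film around 170 micrometres deep, dozens of cell lengths. RK2 has short, rigid pili and transfers far better on solid surfaces than in liquid, where mating pairs separate easily. Fairly fresh 1.5% agar, particularly if stored enclosed, may absorb that volume slowly, and both species can swim in the remaining film. The risk is that much of your 16 hours is spent as an inefficient liquid mating, which would leave healthy parents and few transconjugants.

I would therefore first make the mating surface drier and firmer, using about 2.5% agar dried with the lids off in the anaerobic chamber, so that the suspension soaks in promptly. Stop drying before the surface wrinkles, and run your present plates alongside with the same cell mixture. I am fairly confident that this is the best first change, though less sure that it will deliver the whole severalfold gain.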